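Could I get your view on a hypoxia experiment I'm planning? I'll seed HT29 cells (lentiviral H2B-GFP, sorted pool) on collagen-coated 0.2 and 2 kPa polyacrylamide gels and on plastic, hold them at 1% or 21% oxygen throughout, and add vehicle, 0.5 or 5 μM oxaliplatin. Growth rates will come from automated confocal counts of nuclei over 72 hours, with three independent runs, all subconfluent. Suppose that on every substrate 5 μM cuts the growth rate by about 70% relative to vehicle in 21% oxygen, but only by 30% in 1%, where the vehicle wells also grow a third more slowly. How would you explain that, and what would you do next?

Let me put the rates on one scale. If vehicle in 21% oxygen is 1, then 5 μM gives 0.3, while in 1% oxygen vehicle is about 0.67 and drug about 0.47. The treated cells actually grow faster in hypoxia. Because you're comparing rates, this isn't the usual endpoint artefact in which slow growers look resistant simply through having doubled fewer times.

Could the H2B-GFP matter? The sorted pool might grow a little differently from parental HT29, but the same cells are in every well, and each drug effect is measured against its own vehicle. The label would have to change drug response specifically in low oxygen, and by a lot, which is implausible for this reporter.

That leaves the biology. Slower cycling could mean that fewer replication forks meet platinum adducts. Hypoxia could also reduce drug accumulation or dampen cell death, partly through HIF-1. Seeing the same pattern on both gels and plastic suggests that stiffness contributes little.

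I'd read this as real hypoxic protection from oxaliplatin, on all three substrates. Next, run a full dose response at both oxygen levels, with EdU and a death marker to separate arrest from killing. Include normoxic cells slowed by a third, for example with reduced serum. If they are similarly protected, slower cycling is the leading explanation. If they aren't, measure DNA-bound platinum and test whether HIF-1α knockdown restores sensitivity.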